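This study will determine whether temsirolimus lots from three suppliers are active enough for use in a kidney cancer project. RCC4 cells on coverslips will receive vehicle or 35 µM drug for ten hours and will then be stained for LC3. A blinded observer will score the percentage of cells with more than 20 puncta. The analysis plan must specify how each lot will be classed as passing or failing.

We will first establish the direction of the response, setting limits from at least three runs of a trusted lot at this dose and time without chloroquine. Active temsirolimus at 40 µM reduces puncta in RCC4 cells at 9 hours, so requiring an increase could fail good lots. Parallel lysates, also without chloroquine, will be blotted for phospho-S6 and total S6. A lot will pass if its change in puncta matches the trusted lot's direction, lies within those limits, and comes with loss of phospho-S6 while total S6 is unchanged.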